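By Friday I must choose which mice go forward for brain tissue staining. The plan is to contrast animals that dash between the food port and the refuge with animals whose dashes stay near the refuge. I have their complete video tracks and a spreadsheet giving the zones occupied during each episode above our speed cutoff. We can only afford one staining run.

Sorting from that spreadsheet could put travelers in the refuge group and blur the tissue comparison. An episode may capture only the fastest part of a crossing, leaving out the slow departure from the port. Before picking anyone, I will add about one second of track to each end of every episode and relabel it as refuge, port, both or neither. I will rank mice on those labels. That margin is provisional, so I will check it on video and see whether halving or doubling it changes my selection.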